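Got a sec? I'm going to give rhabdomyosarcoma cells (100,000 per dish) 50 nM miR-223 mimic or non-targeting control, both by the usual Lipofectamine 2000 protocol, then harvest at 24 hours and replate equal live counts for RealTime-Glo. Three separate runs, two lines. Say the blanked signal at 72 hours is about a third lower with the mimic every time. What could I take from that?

My first thought is that Lipofectamine 2000 can stress or kill cells, which could lower the signal. But both arms get the same reagent and the same amount of RNA, so that burden is shared. Replating equal live counts at 24 hours also removes differences in starting number caused by early death. To explain the result, delivery would have to leave substantially more lingering damage in the mimic arm in every run and both lines. With a matched control duplex, I see no good reason to expect that.

Next I consider what RealTime-Glo measures. Live cells reduce its substrate, so the light reflects both cell number and reducing activity per cell. The mimic could alter metabolism, but it would need to cut each cell's activity by a third to explain the whole gap. Fewer viable cells is the simpler reading, since it takes only about 0.6 fewer doublings over the assay. An endpoint count would separate the two if that distinction matters to you.

I'd take the result as good evidence that the miR-223 mimic at 50 nM lowers the viable-cell signal by about a third relative to the non-targeting control in both lines, most likely by reducing net growth. I wouldn't attribute it to Lipofectamine. It doesn't yet tell you whether the cells divide more slowly or die more often, or what endogenous miR-223 does. EdU incorporation and an apoptosis readout would be my next steps.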